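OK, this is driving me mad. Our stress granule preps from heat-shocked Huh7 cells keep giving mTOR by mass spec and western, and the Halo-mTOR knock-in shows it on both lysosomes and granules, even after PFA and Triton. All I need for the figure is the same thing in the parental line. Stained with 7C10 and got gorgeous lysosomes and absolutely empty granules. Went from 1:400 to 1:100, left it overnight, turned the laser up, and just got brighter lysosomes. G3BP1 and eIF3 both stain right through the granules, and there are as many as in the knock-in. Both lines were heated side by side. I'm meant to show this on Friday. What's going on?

My best bet is the antibody: 7C10 shows lysosomal mTOR but can miss the granule pool, possibly through epitope masking. Halo shows that mTOR survives your processing, and G3BP1 and eIF3 show that antibodies get in. Run these in parallel, with G3BP1:

- Borrow Santa Cruz sc-1549-R for granules, or screen other mTOR epitopes. Keep 7C10 for lysosomes on a separate, identically heated coverslip, since both are rabbit. sc-1549-R stains arsenite granules, but heat shock may differ, so check against Halo and validate by knockdown when you can.
- Stain the knock-in with 7C10. Halo-positive, 7C10-negative granules point to the antibody. If both label granules, suspect a difference between the lines, possibly from the tag.
- As a fallback, try unmasking after PFA with 1% SDS for five minutes, washing well, or pH 6 citrate at 95°C for ten minutes. Also try methanol fixation at -20°C for ten minutes. Return to 1:400.

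If nothing works by Friday, show the Halo images beside the granule western and mass spec, noting that parental IF remains unconfirmed.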